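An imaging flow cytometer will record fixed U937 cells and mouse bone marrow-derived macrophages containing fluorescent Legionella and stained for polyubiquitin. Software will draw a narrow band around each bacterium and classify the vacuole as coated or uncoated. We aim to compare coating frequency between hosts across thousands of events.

Automated classification also needs rims to stand out from stained cytosol, and extra events cannot remove that bias. We will first compare wild-type and dotA controls in intact cells of each host. Clear separation, usually with about 55–80% of wild-type vacuoles positive by microscopy, will justify intact scoring. If cytosolic brightness hides the positive control, we will stain vacuoles from both hosts' postnuclear supernatants on coverslips instead. This local check is required because laboratories disagree about U937 masking, while masking in Drosophila Kc167 is unconfirmed.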